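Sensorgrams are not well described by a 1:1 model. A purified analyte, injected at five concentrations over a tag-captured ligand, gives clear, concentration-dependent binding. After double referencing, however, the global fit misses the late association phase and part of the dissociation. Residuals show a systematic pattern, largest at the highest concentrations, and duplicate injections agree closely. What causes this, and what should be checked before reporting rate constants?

The likeliest cause is heterogeneity in the analyte or on the surface. Deviations that grow with concentration suggest aggregates or a weak secondary interaction, and close duplicates argue against progressive surface damage. Check these in order:

1. Analyte quality. Aggregates produce creeping association and a slow dissociation tail. Rerun the monomer peak straight after size exclusion.
2. Secondary binding. Inspect the raw reference trace and inject the top concentration over the capture reagent alone. If it binds, try 0.05% Tween 20, 300 mM NaCl or 1 mg/mL BSA. Keep concentrations around 0.1 to 10 times KD.
3. Ligand loss. Look for sagging association or tails below baseline despite a clean reference. Binding appears to release some singly His-tagged Fabs from anti-His surfaces, which blanks cannot correct. If so, fit association (before the downturn) and dissociation (with a free offset) separately. Bias may remain, so confirm with biotin capture.
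4. Crowding or mass transport. Reduce capture to give an Rmax of 20 to 50 RU, and compare 30 and 100 µL/min. Faster binding at higher flow indicates transport limitation.
5. Ligand heterogeneity. Try another preparation or reverse the orientation.
6. A two-step mechanism. Compare short and long saturating injections. Slower dissociation after longer contact supports this, once heterogeneity is excluded.

The quickest next experiment combines fresh monomer, lower capture and two flow rates. Avoid choosing a complex model just because it fits better, since extra parameters nearly always do. If the deviation persists, report a steady-state KD where plateaus are reached, or label the rate constants as apparent and show the residuals.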